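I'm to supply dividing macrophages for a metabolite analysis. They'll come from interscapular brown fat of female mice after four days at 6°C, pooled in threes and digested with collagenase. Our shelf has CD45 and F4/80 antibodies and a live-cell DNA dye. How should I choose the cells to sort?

F4/80 is tempting, but one label would then define my sample in a tissue that's changing fast. Labels trusted in one state can pick up other cells in another, whose properties get misassigned. When rat fat stromal cells are reprogrammed into myelin-forming cells, the marker O4 also appears on incompletely converted ones.

In cold brown fat, F4/80 also marks an expanding population of monocyte-derived dendritic cells, and transcripts suggest that dendritic cells do most of the dividing. Selecting for division would probably enrich the wrong cells.

So I'll order more antibodies, exclude eosinophils and monocytes, and require CD64 and MerTK together. CD11c and MHCII will identify dendritic cells among the rest. Before promising any material, I'll back-gate the cycling cells in a pilot to see whether enough are macrophages.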